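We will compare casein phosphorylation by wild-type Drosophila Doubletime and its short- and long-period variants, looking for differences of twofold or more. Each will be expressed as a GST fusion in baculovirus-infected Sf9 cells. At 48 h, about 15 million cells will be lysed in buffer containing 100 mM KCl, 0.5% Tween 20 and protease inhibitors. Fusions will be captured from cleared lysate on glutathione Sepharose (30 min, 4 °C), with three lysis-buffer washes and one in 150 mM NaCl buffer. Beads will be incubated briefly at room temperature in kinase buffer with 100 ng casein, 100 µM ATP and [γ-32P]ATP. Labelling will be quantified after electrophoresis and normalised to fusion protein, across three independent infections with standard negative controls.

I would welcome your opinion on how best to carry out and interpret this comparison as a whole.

Let's start with what the beads bring along besides DBT. Sepharose and GST can retain some Sf9 protein, and casein accepts phosphate from many kinases. But we have a short capture, three detergent washes and a salt wash, with overexpressed DBT heavily enriched. Background equal to a tenth of wild-type activity would only turn a twofold difference into about 1.8-fold. Contamination large enough to mislead us is unlikely and should show in our negative controls, with GST alone covering bead binders and kinase-dead DBT, if included, covering associated kinases.

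Next, the buffers. Tween and modest salt are gentle, and the last wash removes most detergent. Without phosphatase inhibitors, DBT may lose some inhibitory autophosphorylation, then regain it in ATP. Cold, matched handling and a brief reaction limit that drift, while the gel separates labelled fusion from casein.

Then there is casein itself. Our 100 ng is roughly 4 pmol, against roughly 2 nmol ATP in a 20 µL reaction. Available casein sites would run out first, compressing differences, so we choose our incubation from a short time course and keep bead volumes equal.

We can go ahead as designed. We subtract background, divide casein labelling by full-length fusion protein and compare each variant with wild type within each infection. In the linear range, twofold differences should be detectable and attributable to DBT. We read them as differences in activity towards casein, which need not track period length or activity on PER, so both short- and long-period variants could come out lower.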